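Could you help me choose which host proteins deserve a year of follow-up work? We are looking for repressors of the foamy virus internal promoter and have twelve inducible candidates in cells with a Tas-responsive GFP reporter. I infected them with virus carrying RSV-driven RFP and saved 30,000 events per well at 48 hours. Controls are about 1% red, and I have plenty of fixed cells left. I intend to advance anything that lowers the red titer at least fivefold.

Your cells turn red whether or not Tas starts, so expect only roughly a tenth to be green even without repression. That estimate is tentative, so check your controls. A real repressor could miss your titer cutoff while sharply reducing this share, whereas a Tas-linked marker would register it mainly in titer. Rank candidates by the green share of red cells, with titer alongside. Your control files probably hold only 30 double positives, so first rerun the fixed cells, collecting 400/(red fraction × green share) events per condition. That means about 400,000 for controls and millions for strong repressors.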